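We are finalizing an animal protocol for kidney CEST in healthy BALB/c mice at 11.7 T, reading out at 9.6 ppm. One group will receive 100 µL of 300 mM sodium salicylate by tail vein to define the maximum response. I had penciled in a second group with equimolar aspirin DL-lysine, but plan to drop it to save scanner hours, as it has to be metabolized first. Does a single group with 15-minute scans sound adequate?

Keep the aspirin group, because it may well be your brighter one. Calling sodium salicylate the maximum assumes that both compounds distribute alike. Deacetylation takes only minutes, and delivery apparently matters more, so anticipate a steeper rise and something like a threefold gain. That ratio is tentative, and your two groups will check it. Confirm that this high dose is tolerated, dissolve the aspirin just before use, and extend both scans to 60–70 minutes. Compare baseline-subtracted contrast around the shared peak at 30–40 minutes, which your current schedule would miss.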